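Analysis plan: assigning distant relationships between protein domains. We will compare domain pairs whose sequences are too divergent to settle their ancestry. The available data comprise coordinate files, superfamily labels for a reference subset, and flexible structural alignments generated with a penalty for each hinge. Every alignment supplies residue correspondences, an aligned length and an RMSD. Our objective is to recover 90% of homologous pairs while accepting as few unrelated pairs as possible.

We will retain the N residue correspondences, discard the fragment transformations, and recompute RMSD from one least-squares superposition of the original Cα coordinates, without outlier rejection. Moving fragments independently also makes unrelated domains fit closely, which weakens discrimination despite the hinge penalty.

Pairs with low RMSD − mN will be called homologous, with m and the threshold trained to maximize rejection of negatives at 90% sensitivity. Because the size of the benefit is uncertain, we will compare true negative rates for rigid and bent scoring at equal sensitivity on held-out superfamilies, reporting hard decoys separately.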